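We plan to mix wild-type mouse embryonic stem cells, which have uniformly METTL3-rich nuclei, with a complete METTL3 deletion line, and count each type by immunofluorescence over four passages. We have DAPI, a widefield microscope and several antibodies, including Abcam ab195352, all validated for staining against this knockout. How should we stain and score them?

Best answer: Most people would worry about nonspecific staining, but your knockout validation covers that.

A subtler issue is that you will read darkness as absence, and a protein whose epitope is covered is dark too. That may explain why ab195352 largely misses cytoplasmic METTL3 in fixed cells while detecting it on blots. It distorts localisation studies, which need Proteintech 15073-1-AP, verified by fractionation and tagged protein.

To spoil your count, however, the unseen pool would have to be a cell's only METTL3. Your wild-type cells all have plenty in the nucleus, and the knockouts have none anywhere, so no cell changes category. Use ab195352 at its validated dilution, outline nuclei with DAPI, set a threshold from unmixed cultures, and count positive nuclei.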